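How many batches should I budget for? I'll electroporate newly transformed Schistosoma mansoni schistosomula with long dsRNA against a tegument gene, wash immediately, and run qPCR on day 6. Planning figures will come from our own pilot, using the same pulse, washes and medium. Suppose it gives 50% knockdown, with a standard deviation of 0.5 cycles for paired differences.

Best answer: An effect size can mislead if it includes lingering exposure that the new experiment lacks. In these larvae, soaking can supply most silencing, probably by ingestion. It gives about 75% or more, while a washed pulse gives around 50% in tegument and 0–15% in gut.

For that to inflate your estimate, the pilot would need dsRNA left in its medium. Yours is washed identically, so it doesn't. Labs get mixed results, but your pilot is itself the local check.

Use the ordinary calculation. A 50% knockdown is d = 1 cycle. For 80% power at two-sided 5% significance, 8(s/d)² + 2 with s = 0.5 gives about four independent batches.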